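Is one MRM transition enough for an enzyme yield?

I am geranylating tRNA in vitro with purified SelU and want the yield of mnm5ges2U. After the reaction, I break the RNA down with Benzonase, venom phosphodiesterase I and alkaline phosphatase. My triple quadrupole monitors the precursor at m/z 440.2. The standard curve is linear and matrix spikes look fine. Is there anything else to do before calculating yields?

**Best answer:** Reinject in full scan and look near m/z 594.2 (±0.2) at all retention times. Your enzymes can liberate some mnm5ges2U as an unknown +154 Da product that your transition misses. Spikes skip cleavage, so they cannot expose this, and a tiny dinucleotide peak (746.247) does not exclude it. The evidence is only qualitative, so confirm any peak through its isotopes, base fragments and absence with enzymes alone. Then add all three forms, dividing each area by its own response factor. If sizable extra forms cannot be calibrated, report "at least" your calculated yield.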